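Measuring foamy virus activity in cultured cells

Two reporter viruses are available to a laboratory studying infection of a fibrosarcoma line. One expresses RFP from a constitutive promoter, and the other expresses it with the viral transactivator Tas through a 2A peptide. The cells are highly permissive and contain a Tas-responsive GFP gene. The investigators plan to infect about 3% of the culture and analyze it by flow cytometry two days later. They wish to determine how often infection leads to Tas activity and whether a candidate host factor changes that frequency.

The constitutive reporter is the appropriate choice. A Tas-linked reporter reveals only infections that are already active, so it gives high overlap almost automatically and may undercount infected cells roughly tenfold.

Permissiveness does not guarantee activation. Tas production begins at a weak internal promoter, and silent or defective genomes may still express an independent marker. Expect roughly 10% of constitutively marked cells to be green. Because the evidence for this value is narrow, it must be remeasured for each construct, line and time point.

First, perform a pilot at low multiplicity. Record the RFP-positive fraction, f, and the GFP-positive proportion within it, p.

Second, choose a double-positive count, k, and calculate the acquisition size as N = k/(f × p). The relative standard error of p is approximately sqrt((1 − p)/k). For k = 900, f = 0.03 and p = 0.1, the requirement is 300,000 cells and the error is about 3%. A plan based on 50% activation would deliver only a fifth of the intended events. Repeat the calculation for every condition, as p = 0.01 raises the requirement to three million.

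Third, present both RFP titer and p. Inhibition of the internal promoter appears mainly as a lower p with a constitutive reporter. With a linked reporter, it appears as a lower titer while overlap remains high.

Fourth, test the alternative explanations. Constitutive delivery of linked RFP and Tas by an unrelated vector should make most red cells green, although it may provide more Tas than infection does. Effects on integration are assessed from drug-resistant colonies produced by a single-cycle vector with a constitutive resistance gene, including an integrase inhibitor control. Secondary spread is excluded if adding that inhibitor at 24 hours does not alter the 48-hour measurement.

These procedures cannot distinguish latent genomes from defective ones or from effects of the inserted cassette. A claim of latency requires a demonstration of reactivation.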